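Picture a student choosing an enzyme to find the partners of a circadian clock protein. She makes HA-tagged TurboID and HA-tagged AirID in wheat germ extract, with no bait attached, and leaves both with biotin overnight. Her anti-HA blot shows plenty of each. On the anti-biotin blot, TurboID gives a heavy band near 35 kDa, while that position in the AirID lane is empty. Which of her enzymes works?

If you answered "only TurboID", you may have thrown away a good enzyme. TurboID and BioID label themselves, but unfused AirID leaves no detectable band even when active. Attach a bait and the fusion can become labelled, but her enzyme has none, so that empty lane settles nothing. She should give AirID biotin, ATP and an AviTag protein of a different size, with a no-enzyme control alongside. Labelling of that substrate shows catalysis. Then, to show proximity labelling, she should attach her clock protein and look for biotin on a known partner.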